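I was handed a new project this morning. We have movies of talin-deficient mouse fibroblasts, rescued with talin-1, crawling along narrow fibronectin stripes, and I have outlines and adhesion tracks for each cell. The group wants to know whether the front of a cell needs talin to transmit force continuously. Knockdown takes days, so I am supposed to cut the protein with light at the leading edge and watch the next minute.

My instinct is to insert PhoCl, since a covalent link should hold until I cut it. But I would be assuming that tension pulls the pieces apart promptly. In talin, I can't expect collapse from PhoCl or PhoCl2c even around 1,000 mW/cm², and at that intensity light damage could pass for a response. I'll use AsLOV2-Zdk2, which needs roughly 300 times less.

Will a noncovalent pair hold? The surviving fraction is exp(−t/lifetime), with dark lifetimes of about 170 seconds at 11 pN and 75 seconds at 16 pN. A 30-second pull therefore leaves about 84% or 67% connected, which should do. I wouldn't rely on it for sustained loads near 20 pN or a permanent cut.

I'll split after residue 447 and make two chains, head–mCherry–AsLOV2 and Zdk2–YPet–rod. The variant matters because links reform between pulses. V416L rebinds about three times more slowly than wild type, so it is my choice, and fast-rebinding I427T is out. Wild type disrupts less reliably, though it would let me watch partly lit cells recover over about half an hour.

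Experience with this pair extends to just two proteins in culture, so I must confirm that both chains together rescue our null cells in darkness and that neither does alone. I'll image at 514 and 561 nm and disable the activating 488 nm line.

Then I'll pulse the front repeatedly at 458 nm, starting near 3 mW/cm² with four scan iterations. Cells with light-insensitive AsLOV2 (C450A, L514K, G528A, L531E and N538E) get the same exposure and should ignore it. If the effect is feeble, I'll pulse more often, provided those controls stay unaffected.

I'll follow both colors and area against baseline, looking for rod moving inward, head staying put, collapse in tens of seconds and intact unlit adhesions. A mild effect would send me back to the split position and to applied stress before I called the linkage dispensable.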